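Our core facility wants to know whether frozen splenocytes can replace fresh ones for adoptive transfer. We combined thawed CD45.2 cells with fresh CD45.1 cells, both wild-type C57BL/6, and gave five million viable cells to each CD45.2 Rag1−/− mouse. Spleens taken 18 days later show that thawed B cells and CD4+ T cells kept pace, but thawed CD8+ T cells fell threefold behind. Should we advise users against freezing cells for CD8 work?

Hold that advice, since two fresh preparations might give the same answer. CD8+ cells from CD45.1 donors can gain a two- to tenfold lead in such recipients without any treatment. The other two lineages escape this bias, so their balance offers no reassurance.

1. Split one CD45.2 preparation against a shared CD45.1 competitor pool, comparing a frozen and thawed portion with an unfrozen portion. Keep recipients, sex, viable dose and harvest day alike.
2. Stain both mixtures before injection. For every mouse and lineage, compute L = log2(harvest ratio/input ratio), with ratios expressed as CD45.2/CD45.1.
3. Estimate the freezing effect as mean L for frozen cells minus mean L for unfrozen cells. Give a confidence interval, blocking by experiment. This assumes that freezing and background effects multiply.
4. Check by freezing the CD45.1 cells instead. Real damage should follow the freezing.

The bias has been characterized only narrowly and varies too much for a standard correction, so include the unfrozen group every time. Meanwhile, record the CD8+ shortfall as confounded with donor background.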